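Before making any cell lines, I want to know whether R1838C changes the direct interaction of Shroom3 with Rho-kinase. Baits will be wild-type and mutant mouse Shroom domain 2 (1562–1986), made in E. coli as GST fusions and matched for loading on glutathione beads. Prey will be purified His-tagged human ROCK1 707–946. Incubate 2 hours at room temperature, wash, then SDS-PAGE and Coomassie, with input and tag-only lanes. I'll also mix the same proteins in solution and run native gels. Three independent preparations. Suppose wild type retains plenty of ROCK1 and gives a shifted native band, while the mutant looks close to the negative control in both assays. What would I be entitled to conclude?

I'm asking what separates the two baits apart from the intended residue. They share boundaries, tag, host and bead loading, and they meet the same purified prey, so there is no plausible bridging partner.

GST does dimerise, and with a coiled-coil prey that could strengthen retention through avidity. Does that really cancel? Not quantitatively, because avidity and washing can turn a moderate affinity difference into an almost all-or-none result. The native gel removes the beads and washes, but keeps the tag if I use the same fusions. Still, the tag-only lane shows that GST doesn't bind ROCK1 itself, and both fusions carry the same dimerising module. To create the whole difference, GST would have to obstruct only the mutant, through a single substitution in a separate domain of over 400 residues. That seems unlikely. The tag could affect the apparent size of the defect, but hardly its direction.

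Matched loading also doesn't guarantee matched amounts of folded protein. The new cysteine might form disulfides or destabilise the domain. To explain near-background binding, though, most of the mutant would have to be affected in all three preparations. Similar yields of intact protein and a discrete mutant-only native band would argue against gross damage, and fresh reductant makes oxidation unlikely. Any subtler structural change caused by the substitution would still be a real effect of the mutation.

I'd conclude that wild-type Shroom3 SD2 binds ROCK1 707–946 directly, and that R1838C strongly impairs this interaction in vitro, both on beads and in solution. That is good grounds for making the cell lines. I wouldn't claim zero binding or a particular fold change in affinity, since both assays can miss weak complexes. Nor would I yet claim that arginine 1838 itself touches ROCK1, or that the full-length proteins fail to associate in cells.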